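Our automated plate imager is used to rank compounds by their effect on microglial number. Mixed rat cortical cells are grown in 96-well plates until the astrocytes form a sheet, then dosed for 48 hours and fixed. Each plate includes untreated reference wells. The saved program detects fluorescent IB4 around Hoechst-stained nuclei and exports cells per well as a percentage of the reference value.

Most users would run the saved program and lower its threshold to catch dim cells. However, ramified microglia can be as faint in IB4 as the astrocyte sheet, so both enter the mask together. A stricter threshold undercounts reference wells, making compounds that round cells up appear to multiply them.

1. Stain every well for Iba1, because it labels both shapes. Begin at 1:800 and adjust until untreated cells show slender branches.

2. Acquire at least ten randomly placed sites per well at constant exposure. Disable any lectin-guided site selection, which favors round cells.

3. Define microglia as nuclei within Iba1-positive bodies, and rank compounds on that density relative to untreated wells. Shape changes then stop masquerading as gains.

4. Export round, IB4-bright cells as a fraction of the Iba1 total, using fixed gates calibrated by hand. This captures rounding separately.

5. Measure what share of round and of ramified Iba1-positive cells the lectin finds in reference wells. The loss has only been described qualitatively, and yours may differ.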